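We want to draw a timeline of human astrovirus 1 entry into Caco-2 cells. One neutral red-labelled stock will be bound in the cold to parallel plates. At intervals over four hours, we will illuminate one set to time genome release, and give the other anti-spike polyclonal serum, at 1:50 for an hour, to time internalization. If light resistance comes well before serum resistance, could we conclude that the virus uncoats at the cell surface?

A reviewer might first ask whether the dye alters the virus, but the same labelled stock serves both arms, so that is no difference between them.

The weak point is that you would be ordering two events using two separate clocks. Each records when a particular intervention ceases to work, and each can have its own lag. If the lags differ by more than the true gap, the events appear in reverse.

Your serum clock need not stop at internalization. Concentrated antibody may hamper entry that has started, or postpone detectable infection, although neither possibility has been tested. Uptake would then look late, and you would place uncoating at the surface without evidence of where it occurs.

In fact, you should expect this ordering even though uptake comes first. Genome release is half complete at roughly 43 minutes, while half-escape takes around an hour with a monoclonal and two hours with serum. An escape time describes the virus, cells and stopping reagent together, and there is no general correction factor. Keep your four-hour series, include a zero point that should be almost free of foci, and make sure samples fall on both sides of half-escape. Report that value as escape from this serum, stating dilution, exposure and temperature, and don't subtract one assay's half-time from the other's. To put internalization on your timeline, inactivate surface virus by a chemical or biochemical method that uses no antibody.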